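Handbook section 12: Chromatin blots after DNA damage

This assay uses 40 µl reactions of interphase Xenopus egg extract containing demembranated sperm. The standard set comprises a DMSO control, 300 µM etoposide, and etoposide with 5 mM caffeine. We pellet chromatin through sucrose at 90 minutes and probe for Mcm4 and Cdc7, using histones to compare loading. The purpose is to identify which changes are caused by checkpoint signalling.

1. Incubate sperm without etoposide at 23 °C. Earlier exposure traps topoisomerase II during decondensation, producing small nuclei and checkpoint-independent Cdc7 loss.
2. Dose at roughly 30 minutes, after seeing nuclei, because assembly speed varies.
3. Interpret time-zero samples cautiously. Cdc7 is normally in surplus, so their caffeine-reversible loss of Mcm4 hyperphosphorylation probably requires reduced Cdc7 plus checkpoint-driven dephosphorylation.
4. Compare nuclear size and Cdc7 after early and late dosing, and confirm checkpoint activation, because experience elsewhere is mixed and your extract may differ.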